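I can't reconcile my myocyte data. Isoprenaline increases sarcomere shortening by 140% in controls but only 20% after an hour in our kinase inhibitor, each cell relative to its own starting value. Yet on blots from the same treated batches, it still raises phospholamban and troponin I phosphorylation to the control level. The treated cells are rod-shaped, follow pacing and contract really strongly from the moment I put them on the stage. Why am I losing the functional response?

You're probably running into a ceiling. Your treated cells contract strongly before isoprenaline, which suggests that the inhibitor has raised basal shortening and left little room for more. For example, a control going from 5% to 12% shortening gains 140%, while a treated cell going from 10% to 12% gains only 20%. Your blots fit this, since signalling through PKA looks intact.

First, replot your existing data as absolute shortening before and after isoprenaline, alongside diastolic sarcomere length. A higher baseline with a similar peak supports a ceiling. Check relaxation too, because isoprenaline may still speed it up when amplitude can't increase.

Next, lower bath calcium until treated cells match the control baseline, starting around 0.5 mM, and repeat with 1 to 100 nM isoprenaline. Run vehicle cells at both calcium concentrations, with the same incubation time, pacing and temperature. If the response returns, you have your answer. As a cross-check, give separate cells 3 to 4 mM calcium without isoprenaline. Cells at their ceiling will barely respond to that either.

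To find out why the baseline rose, record calcium transients with Fura-2. Larger transients point to increased calcium entry or SR loading, and a rapid 10 mM caffeine pulse will estimate the load. Normal transients with greater shortening suggest myofilament sensitisation, especially if resting sarcomeres are shorter and relaxation is slower. Compare the unstimulated lanes on your blots as well, since raised basal phospholamban phosphorylation could indicate phosphodiesterase or phosphatase inhibition. A structurally unrelated inhibitor will help establish whether your kinase is responsible.

If the response stays small at matched baselines, measure its effect on L-type calcium current, a major contributor to inotropy that your blots don't cover.

On your next run, choose cells by preset criteria, ideally blinded, so that you don't favour vigorous ones. Report absolute paired values with cells nested within hearts. The increase in basal contractility may be your real finding.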